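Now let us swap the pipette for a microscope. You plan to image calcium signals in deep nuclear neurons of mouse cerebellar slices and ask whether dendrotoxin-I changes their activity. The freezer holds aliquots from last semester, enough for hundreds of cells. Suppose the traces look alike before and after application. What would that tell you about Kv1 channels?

Those traces come at the end of a chain: toxin blocks channels, spiking changes, and calcium follows. The first link is doubtful, because frozen dendrotoxin appears to weaken over weeks in such slices, even when prepared properly. So your null is inconclusive.

For a positive control, patch principal neurons and compare averaged spikes at matched interspike voltage. Threshold should fall about 4 mV on average, small enough that a diminished response is easily overlooked. Otherwise, image again with fresh toxin, and schedule that work within roughly four weeks of dissolving it.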